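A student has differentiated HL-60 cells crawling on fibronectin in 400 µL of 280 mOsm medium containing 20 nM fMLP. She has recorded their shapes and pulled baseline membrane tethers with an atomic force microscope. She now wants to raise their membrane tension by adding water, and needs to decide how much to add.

**1. Most people would first add an equal volume of water. Why might that fail?**

Tension does not rise in proportion to dilution, because these cells compensate for moderate shocks. At 140 mOsm, expect unchanged tether force and intact polarity. At 70 mOsm, expect roughly doubled tension and collapsed polarity.

**2. How should she choose the dose?**

She should pilot several, adding water equal to V(C₀/C − 1), where V is starting volume and C₀ and C are starting and target osmolarity. Reaching 70 mOsm takes 1,200 µL, containing 20 nM fMLP. She should measure the same cells before and about five minutes afterward, rejecting tethers that break in multiple steps or last over 15 seconds. The right dose is the mildest that reproducibly raises force within cells.

**3. Could she simply adopt 70 mOsm?**

She still needs her own paired measurements. Results differ between labs, the threshold between 140 and 70 mOsm is unknown, and the thin evidence at 140 mOsm leaves room for small or transient increases.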